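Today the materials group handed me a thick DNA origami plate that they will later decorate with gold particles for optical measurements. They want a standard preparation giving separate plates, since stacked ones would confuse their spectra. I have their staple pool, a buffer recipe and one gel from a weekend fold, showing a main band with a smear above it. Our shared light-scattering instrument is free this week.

The usual approach is to cool for days as insurance, but most of that time may come after folding ends, when warm plates can stick to one another. Being thick does not mean this plate folds slowly. It might need only 1–4 hours, perhaps above 60 °C.

So my first job is to find its window. I will load about 20 µL of folding mixture, denature at 67 °C, and record static scattering for 30 minutes at each degree on the way down. Bound staples roughly double the scaffold's mass, so large intensity rises will mark folding. I cannot hurry this scan, because the window would appear too low.

My recipe will then be 15 minutes at 67 °C, the rising steps only, and quick cooling to 4 °C. Fast steps get 10–30 minutes, and those still climbing get about an hour.

This rests on few designs, and stacks scatter too. I will compare gel bands and wells with a weekend fold and image the extracted monomers before handing anything over.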